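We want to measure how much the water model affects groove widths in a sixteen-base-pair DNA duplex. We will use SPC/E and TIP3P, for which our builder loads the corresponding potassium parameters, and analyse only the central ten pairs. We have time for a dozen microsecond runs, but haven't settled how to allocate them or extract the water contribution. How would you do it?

Frayed ends are the usual concern, but you already leave three pairs at each end out of the analysis.

I would look instead at the single menu choice that sets two parts of the model. When a companion setting travels with the variable under test, a two-way comparison measures their combined effect. Your builder changes potassium along with water, so a groove reshaped by different ion binding would be reported as reshaped by hydration.

In duplex RNA, the higher inclination in SPC/E comes mainly from its potassium parameters, which bring more ions to the major groove and phosphates at the same concentration. For DNA this is only a suspicion, and I can't give you a direction or size.

To settle it, cross both waters with both ion sets and run three replicates of each, with equal boxes and ion numbers. Treat the mismatched pairs only as diagnostics. Take the difference between waters at each fixed ion set, and average the two to get your water contribution. If they disagree beyond replicate noise, report a water–ion interaction. Finally, count the cations touching each groove and the phosphates, using the first minimum of their distance distribution as the cutoff. If ions are responsible, occupancy and width should both follow the ion set.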